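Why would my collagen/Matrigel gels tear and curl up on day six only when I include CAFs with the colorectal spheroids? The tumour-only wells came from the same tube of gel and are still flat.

Your CAFs are almost certainly contracting the gel. They spend the first few days spreading, multiplying and pulling on collagen fibres, until the tension tears the gel or peels it off the plastic. Flat tumour-only wells from the same tube make a bad batch unlikely.

These are the contributors and their fixes, likeliest first:

1. There are too many CAFs for the gel. Cut their number two- to fourfold, aiming for roughly 25,000 to 50,000 per mL. Omit any added TGF-beta. Once they have settled, you can drop serum to 1 to 2% in all groups, but check that the spheroids tolerate it and that you aren't losing the CAFs.

2. Collagen activates CAFs and gives them fibres to pull, so even a little in a soft Matrigel blend can cause collapse. If you don't need it, try 4 mg/mL Matrigel alone. To encourage invasion, feed with CAF-conditioned medium mixed 1:1 with complete Endothelial Cell Growth Medium 2, a head and neck recipe that needs piloting on colorectal cells. If you do need collagen, a denser 2 to 3 mg/mL gel may resist better but can still contract. Allow 45 to 60 minutes at 37°C before adding medium. Check that the CAF suspension isn't diluting the mix, and match the added volume in your controls.

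3. The gel is poorly anchored. Use tissue culture plastic, or coat with poly-D-lysine followed by 0.1% glutaraldehyde and wash very thoroughly. Fill the well floor rather than making domes, and change only half the medium, keeping the tip clear of the edge.

4. CAF proteases are weakening it. Suspect this if you see thinning or holes rather than a dense, shrunken gel.

To tell these apart, run one plate with full, half and quarter CAF numbers on coated and uncoated wells, include collagen-free gels, and photograph it daily. From day three, give spare wells 10 µM Y-27632 or 10 µM GM6001. Rescue by Y-27632 points to contraction, while rescue only by GM6001 points to proteolysis. Keep both out of the real experiment, since they alter invasion.

If the gels still fail, finish on day four or five, or put the CAFs on a Transwell insert if you only need their secreted signals. Exclude curled wells from invasion measurements, because compaction distorts distances, but keep the photographs as evidence that your CAFs are functionally active.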